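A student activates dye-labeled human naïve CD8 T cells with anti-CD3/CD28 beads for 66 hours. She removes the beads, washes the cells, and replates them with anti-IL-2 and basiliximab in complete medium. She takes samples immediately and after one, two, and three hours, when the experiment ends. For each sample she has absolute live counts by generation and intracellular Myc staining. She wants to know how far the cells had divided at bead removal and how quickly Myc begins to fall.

**Question 1. Is her replating medium suitable for this purpose?**

Yes. Antibodies alone become a problem when cells are followed for days to find where division stops. Over that period, IL-2 deprivation kills so many that late estimates become unreliable, and the remedy is to include about 30 U/mL IL-2 with the two blockers. Her last sample is taken at three hours, well before deprivation would deplete the culture, and neither of her questions requires a late plateau. She can use the data she has.

**Question 2. How should she calculate the amount of division at bead removal?**

She should gate live single cells in the first sample, locate generation zero using labeled, unstimulated cells, and number the successive dye peaks. For each generation i, she divides the live count N_i by 2^i to obtain the cohort number C_i. This converts descendants back into the equivalent number of starting cells. The mean division number is then Σ(i × C_i)/ΣC_i. She should describe it as division completed by 66 hours, since the cells might have gone on dividing had she kept them longer.

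**Question 3. How should she measure the early fall in Myc?**

At each time, she takes the median Myc fluorescence of cells that were alive at fixation and subtracts the background from a matched staining control. She divides each result by the starting value and plots these fractions against time. If their natural logarithms lie near a straight line with slope −k, the half-life is ln(2)/k. If the decline is slight, she should simply report the fraction remaining at three hours. Repeating the calculation within each generation shows whether division history matters. Finally, she compares ΣC_i across samples as an ordinary check on cell recovery.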